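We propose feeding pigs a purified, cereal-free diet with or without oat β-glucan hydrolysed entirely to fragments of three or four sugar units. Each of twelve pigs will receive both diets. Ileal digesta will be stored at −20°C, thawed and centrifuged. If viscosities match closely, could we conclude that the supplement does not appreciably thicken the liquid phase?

Variation between animals is the obvious objection, but each pig is its own control.

I paused longer over a null result from stored samples, because freezing can suppress a property of material that appears intact. With ordinary β-glucan it can mask nearly all the thickening, which is why treatments and controls are read before and after 10 minutes at 80°C. That loss, probably caused by aggregation, requires long chains that were thickening the liquid to begin with. Your fragments are far too short to do so, and the basal diet supplies no cereal polymer.

The conclusion would therefore stand for this hydrolysate. Thaw and spin as proposed, measure at one temperature and shear rate, and report the within-pig difference with its confidence interval.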